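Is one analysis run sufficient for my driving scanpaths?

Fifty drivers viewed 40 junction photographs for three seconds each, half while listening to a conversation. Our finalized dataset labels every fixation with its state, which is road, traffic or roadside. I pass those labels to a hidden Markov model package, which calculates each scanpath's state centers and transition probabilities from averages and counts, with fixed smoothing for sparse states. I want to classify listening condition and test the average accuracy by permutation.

Yes, fitting once is sufficient here.

Repeated fitting becomes necessary when the software must discover the states from random initial guesses. Short scanpaths can then give different parameters under different seeds, sometimes enough to alter significance. Permutations of a single set of fits are blind to that variation, so you would repeat the analysis under at least ten seeds and show them all.

Your fixations already have state labels. Despite the package's name, it has no hidden assignments to search for, and counts and averages with fixed smoothing come out the same every time. Go ahead with the standard procedure.

1. Calculate the parameters once, always listing road, traffic and roadside in that order.
2. For one photograph, set aside one driver. Standardize the features using the other 49, with both conditions together, and obtain the first principal component from those same drivers. If you want more components, choose them by nested cross-validation.
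3. Train a linear discriminant on those scores. Apply the stored transformations to the omitted driver and predict their condition.
4. Cycle through all drivers and photographs, then average the 40 accuracies.
5. Randomly redistribute the condition labels among drivers, retaining 25 per group and giving each driver one label throughout. Redo steps 2 to 4 for 2,000 such assignments.
6. Check that the shuffled averages center near 50%. If they lie far above it, look for test information entering training before you interpret anything.
7. Calculate p = (1 + b)/2,001, where b is the number of shuffled averages at least as large as the real one. Report it with observed accuracy and empirical chance.

It is also worth comparing fixation counts and durations between groups. Conversation could affect those even if this classifier performs poorly.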